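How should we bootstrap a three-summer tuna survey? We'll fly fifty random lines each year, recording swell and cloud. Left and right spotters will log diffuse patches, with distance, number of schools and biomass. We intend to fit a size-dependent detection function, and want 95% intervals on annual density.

Resample whole transects, but settle the estimator first, because a diffuse patch is an elastic unit. Pooling things makes them seem rarer and larger. RNA-bearing magnetic beads, probably joined by their RNA, become a smaller number of bigger particles in water, with no bead mass lost.

Your spotters may pool schools by eye at long range while splitting patches close in. The fitted function would treat the shortfall in sightings as unseen tuna, and every bootstrap replicate would carry that upward bias.

So plot total schools and total biomass in equal distance bands, overall and for each summer. If both are flat, drop the detection function and bootstrap a strip estimate over that width, as a relative index. If they fall, trim the strip or model individual schools before resampling.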